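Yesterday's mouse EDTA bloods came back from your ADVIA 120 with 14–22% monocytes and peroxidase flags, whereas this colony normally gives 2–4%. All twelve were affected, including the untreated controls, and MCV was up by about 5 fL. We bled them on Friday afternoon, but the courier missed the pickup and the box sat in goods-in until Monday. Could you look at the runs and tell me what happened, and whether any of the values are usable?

I can't see the runs from here, but this is almost certainly a storage artefact from the weekend in goods-in. Red cells swell in stored EDTA blood, raising MCV. Ageing leukocytes change in size and peroxidase staining, so they drift into the monocyte gate and trigger flags. The same shift in your controls argues strongly against a treatment effect.

Provided the tubes weren't clotted or visibly haemolysed, I'd treat the values as follows:

- Haemoglobin, RBC count and MCH are probably usable, with the delay noted.
- Total WBC is approximate at best, and I'd drop it wherever the peroxidase and basophil channel counts disagree.
- Discard the whole differential, including absolute counts.
- Discard MCV, haematocrit, MCHC, RDW, reticulocytes, platelets and MPV.

To confirm, ask the operator to compare the peroxidase cytograms with a fresh run from this colony and check Monday's QC. Expect smeared, merging clusters with passing QC. A smear made now may show degenerate cells, but won't rescue the differential.

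If white cells are an endpoint, rebleed once your blood volume limits allow. Book an early weekday slot, ship at 4°C without direct contact with ice packs, and aim for analysis the same day, or within 24 hours. Make two air-dried smears per mouse at collection, so a missed courier still leaves you a manual differential.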